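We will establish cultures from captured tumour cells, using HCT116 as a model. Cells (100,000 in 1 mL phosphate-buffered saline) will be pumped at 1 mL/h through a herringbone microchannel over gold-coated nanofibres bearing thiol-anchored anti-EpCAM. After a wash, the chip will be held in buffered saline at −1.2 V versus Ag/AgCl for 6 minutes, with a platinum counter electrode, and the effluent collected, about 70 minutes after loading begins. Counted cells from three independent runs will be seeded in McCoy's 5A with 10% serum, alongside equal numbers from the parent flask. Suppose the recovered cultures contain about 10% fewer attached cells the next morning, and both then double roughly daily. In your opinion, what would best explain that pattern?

At −1.2 V, gold–thiolate bonds are reduced, so the antibody leaves the surface with its cell, without any protease. Most of the potential drop at the electrode occurs within a few nanometres of the gold, so the cell membrane experiences little of it.

Could the pumping or voltage still leave cells unfit for culture? For a typical channel, 1 mL/h gives shear of roughly 1 dyn/cm², far below what ruptures cells. Some hydroxide and peroxide can form at the gold, but the saline is buffered and exposure lasts only six minutes. Substantial injury would show up as a large failure to attach or persistently slow growth, and neither occurs here.

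The best explanation is a small, temporary handling cost from capture, release and about 70 minutes without medium. A few cells fail to reattach, or growth resumes slightly later. With daily doubling, a lag of roughly three to four hours accounts for the whole 10%, which is also close to ordinary counting error. The recovered cells are largely viable, proliferate normally and are suitable for establishing cultures.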